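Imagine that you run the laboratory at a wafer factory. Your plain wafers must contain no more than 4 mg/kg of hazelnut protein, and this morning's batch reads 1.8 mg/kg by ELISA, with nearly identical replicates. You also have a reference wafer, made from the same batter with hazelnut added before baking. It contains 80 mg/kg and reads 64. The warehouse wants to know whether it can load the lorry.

Most of you would divide 1.8 by the 80% recovery, get about 2.3, and ship. But recovery can fall with concentration, even in an identical bake. With egg in cookies, it can roughly halve at trace levels. That evidence is narrow, so hazelnut needs its own check. Your wafers fail if recovery is below 1.8/4, or 45%, and agreeing replicates cannot rule that out. Hold the lorry.

Now bake a blank and references at about 2, 4, 8 and 20 mg/kg, putting a diluted hazelnut premix into the batter. True content is protein added divided by finished mass. Extract each several times beside your sample. Unless recovery proves flat, interpolate between the two references that bracket your reading: content = c1 + (y − y1)(c2 − c1)/(y2 − y1), where c means true content and y means reading. Do not extrapolate below the lowest reference.

Finally, check the curve with a separately prepared 4 mg/kg wafer. Ship only if your batch reads below that wafer by more than the measurement uncertainty.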